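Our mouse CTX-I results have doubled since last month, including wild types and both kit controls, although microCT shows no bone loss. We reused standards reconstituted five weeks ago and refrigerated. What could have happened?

Your stored standards have most likely degraded. If they contain half their stated CTX-I, everything read against them comes out twice as high. The kit controls are the giveaway, because nothing happening in your mice could change those, and the unchanged microCT fits.

These are the causes I'd consider, in order:

1. The standards lost activity over five weeks in the fridge. Reconstitute a new vial and follow the insert's storage limit. If freezing is permitted, make single-use aliquots that day.
2. The standards were made up or entered incorrectly. Twice the reconstitution volume, or a twofold series shifted by one position in the template, would give an almost exact doubling. Check the vial label, dilution factors and curve fit, which is usually four-parameter logistic.
3. The kit lot changed or another reagent deteriorated. This is less likely, since shared reagents affect standards and samples together, but make sure the old standards weren't paired with a different lot.

The quickest test is to run old and fresh standards side by side in duplicate, with fresh kit controls and a few frozen samples measured before the jump. In the usual competitive assay, degraded standards give higher absorbance at the same nominal concentration. You can look for that today by comparing both months' raw readings, each divided by its plate's zero standard. The standards should have shifted while the controls stayed about the same.

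If the fresh curve brings the controls into range and restores the earlier sample values, you have your answer. If they remain high, try an unopened kit and send the manufacturer your raw readings and lot numbers.

Treat the affected plates as invalid and rerun those samples. Halving the values isn't safe, because the loss may differ between standards and between runs. If serum is scarce, confirm the fix with standards and controls alone before thawing it, then balance genotypes across plates and include an aliquot of pooled mouse serum on each to catch future drift.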